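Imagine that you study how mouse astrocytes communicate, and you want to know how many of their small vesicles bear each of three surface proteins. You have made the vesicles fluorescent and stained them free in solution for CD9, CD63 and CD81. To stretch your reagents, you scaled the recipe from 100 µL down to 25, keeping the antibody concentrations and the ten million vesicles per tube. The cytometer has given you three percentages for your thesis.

Run the two volumes side by side for every marker, holding antibody concentration and vesicle number constant. Then try fewer vesicles, say a quarter as many, and more antibody, with matching isotypes throughout. Trust a percentage only when none of those changes lifts it. Why bother? Scaling down can hide around three quarters of your CD63 positives while CD9 and CD81 look perfectly fine, and twice the antibody may not bring them back. We know this only for a narrow set of vesicles and antibodies, so let your own tubes settle it.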